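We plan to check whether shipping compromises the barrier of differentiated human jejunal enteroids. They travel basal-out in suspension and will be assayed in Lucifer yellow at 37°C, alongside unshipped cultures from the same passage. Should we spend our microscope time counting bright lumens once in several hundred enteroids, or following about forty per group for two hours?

Batch variation would be most people's concern, but your passage-matched controls cover that.

What concerns me is using a single tally to judge movement, since gains and losses are folded into one number. Yeast prion aggregates, for instance, recapture the protein they shed, so faster shedding need not raise the soluble amount.

Your lumens may gain dye by active transport, probably via BCRP, and lose it through damaged junctions. Healthy enteroids would then glow, and a large survey could suggest that shipping improves them.

Follow the forty. Labs report differing results, so first verify that your unshipped cultures accumulate dye. If so, preload both groups at 100 µM for around 30 minutes, and compare retention over 90 minutes in calcium-containing medium. Then add EDTA beyond the divalent cation concentration. Call an enteroid intact if its signal holds until then and falls sharply over the next 30 minutes.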